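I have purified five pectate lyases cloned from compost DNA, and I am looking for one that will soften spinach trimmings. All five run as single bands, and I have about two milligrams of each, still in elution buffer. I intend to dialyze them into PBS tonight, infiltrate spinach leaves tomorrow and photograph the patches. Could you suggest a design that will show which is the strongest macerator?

Buffer pH can decide whether a pectate lyase macerates a leaf at all, so a comparison in PBS partly ranks tolerance of PBS. Its phosphate also precipitates the calcium these enzymes need.

Postpone the dialysis. Assay desalted samples on polygalacturonate with calcium from pH 3.8 to 10, following absorbance at 235 nm. Dialyze each enzyme into phosphate-free buffer at the pH giving its steepest rise. Infiltrate at equal protein and calcium concentrations, each beside its own final dialysate, because buffer alone can injure spinach. Rank by softening beyond that control, and report each pH.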